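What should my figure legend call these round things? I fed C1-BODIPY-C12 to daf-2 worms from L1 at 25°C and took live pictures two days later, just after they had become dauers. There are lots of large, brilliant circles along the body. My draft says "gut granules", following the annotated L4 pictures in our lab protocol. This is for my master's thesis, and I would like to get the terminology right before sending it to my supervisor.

They are most likely lipid droplets. Your protocol is reasonable for L4s, where gut granules outshine the weakly labelled droplets, but that ranking does not carry over to newly formed daf-2 dauers. Your draft would misname most of the signal. Larvae build up large triglyceride stores before dauer, which might explain the change, although that explanation is untested.

You can check with one extra strain. Grow daf-2; glo-4, which has no gut granules, alongside your worms, and photograph both on dauer day 0 with identical labelling and exposure. If the circles are still there, granules account for little of your picture. If they are gone, your original label was probably right, and you will need fixed staining to show droplets. A matching Oil Red O pattern in fixed siblings would add positive evidence for droplets.

Assuming the circles remain, write "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers fed dye from L1". The check is qualitative, so avoid quoting a percentage, and repeat it if you add older dauers.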